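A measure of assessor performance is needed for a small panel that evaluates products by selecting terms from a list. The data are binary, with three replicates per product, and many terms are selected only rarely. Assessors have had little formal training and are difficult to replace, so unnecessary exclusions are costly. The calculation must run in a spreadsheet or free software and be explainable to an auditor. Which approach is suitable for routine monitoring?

Use positive agreement, also called the Dice coefficient, to track each assessor's repeatability. For two replicates, it is twice the number of terms selected both times, divided by the total selections in both. Selecting five terms each time with three in common scores 0.60. It ignores terms left blank both times, which inflate simple percent agreement, and avoids the instability of per-term kappa for rare terms.

Sum the numerators and denominators over all three replicate pairs and all products before dividing. SUMPRODUCT and SUM are sufficient. Then calculate the same score between different products. An assessor who discriminates should score clearly higher within products, whereas someone who always ticks the same words will not. Also record average agreement with the other assessors and selections per sample.

There is no universal pass mark, so chart the scores over the first five or so studies and set documented warning limits from that baseline. Compare with the panel median each time, because similar products or a poor session can affect everyone.

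A single flag should prompt a data check, and two consecutive flags should prompt a refresher with reference samples. Consider exclusion only if poor repeatability or discrimination persists afterward. Someone who is repeatable but disagrees with the panel usually just needs the terms clarified, since they may be describing the same differences in other words. To check, calculate Euclidean distances between products from each assessor's term proportions, and correlate theirs with the others' average, counting each pair once. A high correlation points to vocabulary, though with three replicates it is only a rough guide.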